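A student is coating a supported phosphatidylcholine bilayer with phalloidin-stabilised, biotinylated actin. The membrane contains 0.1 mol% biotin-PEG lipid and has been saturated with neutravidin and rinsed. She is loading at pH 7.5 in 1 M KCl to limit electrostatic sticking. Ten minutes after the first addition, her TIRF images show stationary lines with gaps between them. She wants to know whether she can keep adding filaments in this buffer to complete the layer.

A stationary line appears when a filament approaches the membrane and attaches along its length. Schematically, capture rate = arrival rate × probability of close approach × probability of binding once close.

Biotin's affinity helps only after approach. The middle factor depends on charge, which salt screens. Since actin is negative, high salt can cripple loading on positively charged avidin, where attraction brings filaments within reach.

Her linker, however, is neutravidin. With a pI near 6.3, it does not rely on that attraction, so screening leaves the middle factor intact. It loads in about ten minutes at either 50 mM or 1 M KCl.

It follows that she should continue as planned. She can add roughly 10–100 nM actin with a cut tip every ten minutes until density levels off, usually within two to five additions, then rinse with five to ten chamber volumes of loading buffer. The argument is qualitative, so the usual checks apply. She should look for waving filaments in widefield, run a biotin-blocked control and confirm retention in imaging buffer.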